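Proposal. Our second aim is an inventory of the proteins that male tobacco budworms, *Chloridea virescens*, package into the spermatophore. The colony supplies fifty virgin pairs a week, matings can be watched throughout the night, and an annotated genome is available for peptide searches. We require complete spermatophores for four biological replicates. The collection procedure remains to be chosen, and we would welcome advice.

Review. The aim assigns ownership of the parts of something normally built in contact with two individuals. In such cases the finished object may contain material from both, and sequence cannot separate them when they share the genes. Taking spermatophores from females may thus lengthen your inventory falsely, while excluding everything found in females may shorten it falsely. It would be better to limit the contact.

I would not dismiss that on the ground that you require complete specimens. The male of *Spodoptera exigua* needs only to have started: with the female removed after five minutes, he finishes the spermatophore externally. As the basis of this behaviour is unknown, it may not extend to budworms.

Please add a pilot. Separate several pairs gently at five minutes, hold the males in clean containers, and note whether and when their spermatophores stop growing. Compare bulb, neck and filling with specimens dissected just after natural matings. Adopt the method if they match, and otherwise use immediate dissection, with virgin tracts of both sexes as references either way.

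Also provide for prompt snap-freezing, protease inhibitors and semi-tryptic searches. External spermatophores of *S. exigua* still show protein cleavage, which suggests male proteases, and yours may do the same.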